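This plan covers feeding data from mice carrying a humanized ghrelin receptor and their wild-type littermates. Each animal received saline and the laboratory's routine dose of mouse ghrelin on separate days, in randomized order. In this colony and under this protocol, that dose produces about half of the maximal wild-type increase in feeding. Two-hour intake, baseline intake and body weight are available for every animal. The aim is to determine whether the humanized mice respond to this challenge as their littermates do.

A single-dose comparison can conceal reduced sensitivity when the dose is high enough to bring both genotypes to their maximum. That circumstance calls for retesting near the lowest effective dose, together with a higher one. Here the ligand is the host's own, and the routine dose already lies midway up the wild-type curve, where a substantial potency loss would lower the response. The standard comparison will therefore proceed without further dosing.

1. We will apply exclusions for failed injections and food spillage while blind to genotype, and report every exclusion.

2. Before unblinding, we will fix an equivalence margin representing the largest difference in ghrelin response that would be biologically unimportant.

3. We will express intake after saline and after ghrelin relative to each animal's baseline. Raw intakes will also be plotted so that baseline differences remain visible.

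4. We will fit a mixed model containing genotype, treatment, their interaction and test day, with a random intercept for each mouse. Residuals will be inspected for skew and unequal variance.

5. We will confirm that ghrelin increased feeding in the littermates, as the routine check that the assay worked.

6. The primary result will be the genotype-by-treatment interaction and its confidence interval. Separate significance tests within each genotype will not be used to infer a difference.

7. We will compare body weights at matched age and sex as a secondary outcome.

If the 90% confidence interval for the interaction lies wholly inside the margin, we will report equivalent responses to this challenge. If it lies wholly outside, we will report a meaningful difference, without assigning it to potency or maximal response. An interval that crosses a boundary will be reported as inconclusive about equivalence. All conclusions will apply to acute feeding at the ages and in the sexes tested.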